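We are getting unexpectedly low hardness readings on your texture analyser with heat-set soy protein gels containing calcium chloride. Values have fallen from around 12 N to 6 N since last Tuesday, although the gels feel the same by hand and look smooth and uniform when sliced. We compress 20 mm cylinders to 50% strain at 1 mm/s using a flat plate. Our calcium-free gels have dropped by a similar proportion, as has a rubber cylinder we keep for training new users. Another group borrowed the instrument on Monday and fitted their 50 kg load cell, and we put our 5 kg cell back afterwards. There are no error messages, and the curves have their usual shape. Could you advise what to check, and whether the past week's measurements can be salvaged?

The most likely cause is an incorrect force calibration or load cell setting following the swap. Your rubber cylinder has dropped by the same proportion, which points to the measurement rather than the gels.

Before recalibrating or changing anything, save the current settings and record the readings from several known weights, as these are your best route to rescuing the data. A 500 g mass should read 4.90 N and 1 kg should read 9.81 N. Then work through the following:

- If the weights read about half, confirm that the software recognises the 5 kg cell, recalibrate force and check again with a different weight.
- If the weights read correctly, recalibrate probe height against the base and check a known spacer. A wrong height can mean less compression than intended. Also confirm that the method still specifies 50% strain, 1 mm/s and your usual trigger force.
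- If readings drift, are not proportional to load or remain wrong after calibration, switch off and check the cell's mounting and connector. If that fails, stop testing and arrange a service, as the cell may have been damaged during the swap.

The rubber cylinder should return to its earlier value once the fault is fixed.

The week's measurements are probably salvageable if the weights show a constant ratio across your working range and the calibration has not changed since the cell was refitted. Multiply the forces by the true value divided by the displayed value, using the measured factor rather than assuming it is two. Areas under the curves take the same correction, while ratios such as cohesiveness should be essentially unchanged. Confirm this with retained or fresh gels, keep the raw files and document the correction.

If the strain was wrong or the response was nonlinear, repeat the tests. In future, a check weight and the rubber cylinder after every cell change will catch this within minutes.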